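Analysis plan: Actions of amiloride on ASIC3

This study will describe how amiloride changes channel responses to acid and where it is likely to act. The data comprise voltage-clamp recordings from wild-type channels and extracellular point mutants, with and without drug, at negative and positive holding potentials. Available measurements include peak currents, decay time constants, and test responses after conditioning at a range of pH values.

We will compare each drug effect across voltages separately, without pooling the gating measurements. The primary contrast will be the control-minus-drug desensitization midpoint at negative voltage minus the same quantity at positive voltage. We expect this shift to nearly vanish as block weakens while slowed decay persists, a distinction that one shared gating parameter would hide. Joint loss of shift and block will support a pore contribution.

Mutants will first be compared with wild type without drug. An abolished shift will not establish a binding site, because altered gating can also produce it.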